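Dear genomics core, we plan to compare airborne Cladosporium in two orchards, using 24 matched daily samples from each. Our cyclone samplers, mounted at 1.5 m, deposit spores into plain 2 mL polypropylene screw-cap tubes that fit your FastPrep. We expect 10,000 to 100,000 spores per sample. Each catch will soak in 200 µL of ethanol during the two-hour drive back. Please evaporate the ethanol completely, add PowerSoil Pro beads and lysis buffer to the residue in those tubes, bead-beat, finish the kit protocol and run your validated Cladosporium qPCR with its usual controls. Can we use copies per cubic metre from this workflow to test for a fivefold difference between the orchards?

If we follow a catch from each orchard through to the qPCR plate, both see the same sampler type, height, tube, ethanol soak and extraction. Matching by day takes care of much of the weather. What we have left to consider is a loss common to both that the qPCR controls would miss, or a recovery that depends on the orchard.

The ethanol is the obvious place to look, since it can make spores leaky. If we poured it off or moved the catch, we could lose spores and any released DNA. Here we evaporate it and lyse in the original tube, so everything nonvolatile stays put. Complete drying removes the solvent's effect on the kit chemistry, and bead-beating in lysis buffer should recover residue from plain polypropylene. We do not need the spores alive.

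Could their tough, melanised walls leave us short of signal? Bead-beating is the appropriate treatment, and a similar fractional loss at both sites cancels in the ratio. Even with 10,000 spores, 10% recovery and a fiftieth of the eluate per reaction, we would have about 20 genomes, and many more copies with a ribosomal target. We are also nowhere near filling the column, so neither a floor nor a ceiling is likely to flatten the comparison.

One orchard might contribute more dust, pollen or spray residue, but this kit is built to remove inhibitors from far dirtier material, and the usual assay controls provide a further check. Differences in copies per spore between Cladosporium populations are unlikely to approach fivefold. As for sample size, even threefold scatter in the daily ratios gives us a 95% interval of about 1.6-fold either way across 24 pairs, leaving room for some correlation between days.

Yes, we can use this workflow unchanged and compare log copies per cubic metre, paired by day. We can be confident of detecting a sustained fivefold difference.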